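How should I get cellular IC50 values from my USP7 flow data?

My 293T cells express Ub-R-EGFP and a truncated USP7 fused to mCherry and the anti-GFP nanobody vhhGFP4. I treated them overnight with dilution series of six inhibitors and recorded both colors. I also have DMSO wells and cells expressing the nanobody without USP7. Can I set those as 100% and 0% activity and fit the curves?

Best answer: Change the nanobody first. Tightly tethered USP7 stabilizes this reporter almost fully even without catalysis, so potent inhibitors can look inactive. Nanobody alone underestimates that background, and subtracting the true background leaves almost no window.

Introduce R35Q into vhhGFP4, at the arginine just before the conserved framework 2 tryptophan. Weaker binding makes rescue depend on catalysis while preserving useful recruitment. Compare active USP7, catalytically dead USP7 and no enzyme at matched mCherry. Once only the active fusion is bright and FT671 dims it, repeat your titrations.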